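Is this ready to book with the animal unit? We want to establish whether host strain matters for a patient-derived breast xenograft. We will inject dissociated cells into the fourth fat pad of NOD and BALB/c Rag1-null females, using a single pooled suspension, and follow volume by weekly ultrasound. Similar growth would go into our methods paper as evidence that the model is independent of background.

Variation between pieces of patient tumor would normally be my first concern, but pooling the suspension deals with it.

Your claim, though, is broader than your sampling. When every graft sits in the same kind of tissue, you see only those host differences that limit growth there. If your strains differ in ways that the mammary environment makes unimportant, ultrasound will faithfully record similar volumes, and readers may pick an unsuitable host for flank work.

I can't say that your model will do this. My suspicion comes from MDA-MB-231, for which Rag1-null strains can look equivalent in the fat pad yet separate subcutaneously. The reverse also seems to occur, with a host stromal gene making a detectable difference only in the fat pad.

Add flank groups before booking, and keep the mammary ones, because where you implant can determine which host effects you find. Allocate mice randomly within strain, with the same age, suspension and dose at both sites. Avoid Matrigel unless the cells need it to engraft. Run a pilot to choose group sizes and a comparison day ahead of necrosis. Then test the strain-by-site interaction and publish each site's strain ratio with its confidence interval, attaching the site, dose and time to any statement of similar growth.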